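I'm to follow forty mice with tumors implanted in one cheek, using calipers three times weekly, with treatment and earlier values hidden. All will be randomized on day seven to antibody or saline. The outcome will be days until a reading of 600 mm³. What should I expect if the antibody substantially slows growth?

My jaws will hold muscle as well as tumor, and a mixed signal overstates its minor component. It reminds me of the capping reagent that draws cysteine out of a bound pool and reports it all as free.

For this to dominate, though, the target must be small when the number is used. That is why cheek readings near 100 mm³, often almost tumor-free, spoil enrollment and fold-change. Here the calendar determines entry, nothing is divided by baseline, and the deciding measurement comes when tumor is the bulk of the lump.

I expect the antibody group to reach the threshold later. I'll measure as planned and compare times to that caliper reading.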